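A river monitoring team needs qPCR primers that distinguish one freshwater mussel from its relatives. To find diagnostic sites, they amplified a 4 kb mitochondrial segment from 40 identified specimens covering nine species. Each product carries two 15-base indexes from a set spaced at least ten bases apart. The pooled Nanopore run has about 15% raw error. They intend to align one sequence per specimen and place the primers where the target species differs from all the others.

Diagnostic sites are only as reliable as the consensuses, so begin with how reads reach each specimen.

At error rate p, a tag of length L averages Lp errors, here 15 × 0.15 ≈ 2. Many tags therefore fail a two-edit limit, making a larger allowance k attractive. With spacing d = 10, the rule 2k + 1 ≤ d apparently permits four.

However, that rule requires a correctly located tag with at most k errors. Some tags carry more, flanking DNA offers accidental matches, and indels shorten the distance between tags. Raising k thus admits other mussels' reads, which disagree systematically at precisely the sites being sought. A handful of consensus errors can become dozens.

It follows that depth should come from sequencing. Require both indexes within two edits, filter, and plan for at least 100 reads per specimen. Below 30, try three edits, then resequence. Check for mixed species before polishing.

Support for these numbers is limited, so compare consensuses from repeated subsamples with independent references to find where accuracy levels off. Then choose the primer sites.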